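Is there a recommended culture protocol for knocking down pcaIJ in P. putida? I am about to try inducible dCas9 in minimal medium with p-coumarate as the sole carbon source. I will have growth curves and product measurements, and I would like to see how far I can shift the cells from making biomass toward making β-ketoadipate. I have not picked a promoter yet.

Best answer: Pick the IPTG-inducible 1K promoter and, above all, hold back the IPTG until exponential growth is just starting. Compared with the customary addition at inoculation, this raises β-ketoadipate yield and roughly halves the lowest growth rate in microplates. The tighter 8K promoter may look attractive, but it gives no pcaIJ growth defect with 1% (w/v) arabinose.

For plates, use 20 mM p-coumarate and dose to 0.25 mM IPTG when OD600 reads about 0.05, usually after 8–9 hours. For flasks, use 40 mM and give the same dose when OD has moved from 0.10 to 0.12, at around 14 hours. Trust your curve over those times, and carry both a non-targeting strain and an uninduced culture.

Judge the plate phenotype about seven hours after dosing, using slopes of ln(OD) over short windows at matched densities. Endpoint readings hide the effect.

A deeper dip does not prove tighter repression, as the medium may be depleted or acidified by then. That leaves the production benefit intact, so start without IPTG and add it when the curve lifts.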